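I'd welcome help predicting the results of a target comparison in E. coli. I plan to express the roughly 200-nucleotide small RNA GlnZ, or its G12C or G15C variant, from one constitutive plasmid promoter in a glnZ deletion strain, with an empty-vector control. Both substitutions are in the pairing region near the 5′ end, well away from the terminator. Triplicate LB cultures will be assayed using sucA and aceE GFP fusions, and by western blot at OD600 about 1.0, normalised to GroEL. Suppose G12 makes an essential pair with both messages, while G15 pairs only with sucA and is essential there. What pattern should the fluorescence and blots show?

GlnZ represses its targets by pairing with their messages through a short region, helped by Hfq, which reduces translation and can promote message decay. Changing a G to C breaks the pair at that position, so repression is lost only for targets that depend on that pair.

A substitution could also weaken repression by lowering the amount of GlnZ. That is unlikely to explain much here, because these are single changes in a roughly 200-nucleotide RNA, far from the terminator that protects its 3′ end and helps bind Hfq, and all versions share one promoter. Loss of the RNA would also tend to weaken repression of both targets, so continued repression of aceE by G15C would show that this variant is present and working. G12C lacks that internal check, but losing an essential pair would abolish its repression regardless of abundance.

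Wild-type GlnZ should therefore lower both sucA-GFP and aceE-GFP fluorescence relative to the empty vector. G12C should leave both at or near empty-vector levels. G15C should leave sucA-GFP near the empty-vector level while repressing aceE-GFP about as well as wild type does.

The blots, normalised to GroEL, should follow the same pattern, although the fold changes need not match exactly. Expect weaker SucA and AceE bands with wild type, both bands restored with G12C, and restored SucA but still reduced AceE with G15C.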